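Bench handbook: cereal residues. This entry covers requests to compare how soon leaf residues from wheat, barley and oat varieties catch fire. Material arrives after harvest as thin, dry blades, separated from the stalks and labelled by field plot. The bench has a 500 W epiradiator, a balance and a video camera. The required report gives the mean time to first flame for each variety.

1. Support samples on 2-mm wire mesh about 1 cm above the disc. Direct contact can ignite thin blades instantly, erasing varietal differences regardless of replication.
2. Confirm 370–400 °C at the empty mesh by thermocouple, because this gentler heating should give delays of a few seconds.
3. Trial the thinnest and thickest residues, since evidence for these settings is slim. Move the mesh up if flames are immediate, or down if samples only smoulder.
4. Clamp it once every delay clearly outlasts placement, so that all varieties receive equal heating.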